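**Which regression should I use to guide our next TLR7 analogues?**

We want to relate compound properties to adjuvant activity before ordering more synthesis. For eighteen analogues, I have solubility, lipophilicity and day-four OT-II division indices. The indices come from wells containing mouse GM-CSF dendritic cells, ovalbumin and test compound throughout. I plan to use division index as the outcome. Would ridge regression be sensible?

**Best answer**

First remeasure your outcome with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both, starting at plating. TLR7 agonists make these DCs suppress division through nitric oxide plus PGE2, so your model could end up rewarding inactivity. NO synthase inhibition alone restores little.

Normalise to antigen alone within each arm. Model doubly inhibited proliferation separately from uninhibited suppression, nitrite and PGE2. Avoid optimising rescued proliferation alone, since less suppressive analogues with lower mediator output may work better in animals. Support for that is limited, so test representatives in mice around day eleven.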